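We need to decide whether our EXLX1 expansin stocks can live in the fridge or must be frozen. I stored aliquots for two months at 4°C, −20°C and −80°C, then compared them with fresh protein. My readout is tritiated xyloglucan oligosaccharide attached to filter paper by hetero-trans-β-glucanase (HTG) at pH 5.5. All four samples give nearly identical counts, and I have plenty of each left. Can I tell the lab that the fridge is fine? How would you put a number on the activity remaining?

Move the comparison to a pH where expansin makes a difference, starting with 4.5. At HTG's optimum of 5.5, stimulation is negligible, so intact and ruined stocks would look alike.

1. Confirm the pH by testing fresh expansin against buffer at 4.5, 5.5, 6 and 6.8. Subtract inactive-HTG blanks and calculate R = counts with expansin / counts with buffer. Take the largest reproducible R with counts well above background. Expect the most at 4.5 and moderate stimulation at 6–6.8.
2. In triplicate, wet 20 mg of alkali-treated, washed filter paper with 20 µl of phosphate-buffered saline containing 600 ng of stored expansin. Alongside, run fresh protein from 0 to 800 ng.
3. Add 10 µl containing HTG, 1 kBq of labelled oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). Phosphate shifts the pH, so adjust the succinate beforehand using a scaled-up mock mixture. Never omit BSA, because even inactive protein might otherwise raise counts by preventing HTG's immobilisation.
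4. Seal and incubate for 24 hours at 22°C, within HTG's linear range. Stop with 30% formic acid.
5. Wash in 6 M NaOH for 12 hours at 20°C, in 6 M NaOH for one hour at 100°C, and in running water overnight. Use alkali-resistant vessels and face protection. Scintillation-count the paper.
6. Verify that stimulation grows with dose, persists with extra BSA and disappears when soluble xyloglucan replaces paper. Expansin without HTG should give only background.
7. Read each stock's equivalent fresh dose from the rising part of the reference curve, since the response may not be linear. Remaining activity (%) is 100 × equivalent dose / 600 ng.

The evidence for this assay is limited, and its use for stability needs validating. Check that it detects a deliberately denatured aliquot and a half-and-half mixture with fresh protein before approving the fridge.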